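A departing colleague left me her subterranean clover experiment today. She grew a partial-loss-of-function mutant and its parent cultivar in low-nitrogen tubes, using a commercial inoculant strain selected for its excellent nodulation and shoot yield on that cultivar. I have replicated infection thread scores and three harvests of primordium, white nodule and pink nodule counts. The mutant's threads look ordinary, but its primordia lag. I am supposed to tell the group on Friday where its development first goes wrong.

Before trusting an early lag in a weak mutant, I want to know what it was inoculated with. A second-rate partner can make such a plant look stuck sooner than it otherwise would, and a parent that nodulates on time gives no warning. Had she used an untested isolate or a known poor match, I would need a parallel run with a highly compatible strain. Her inoculant was chosen for performing well on this very cultivar, though, so I have no reason to reopen the experiment.

I can get on with the standard analysis. I will treat each tube as a replicate, compare mutant with parent at each harvest, and plot the three classes of structure separately with confidence intervals. I will check that the thread scores support their ordinary appearance, and see whether pink nodules eventually catch up.

If the numbers bear out the lag, I will say on Friday that primordium formation is the first detectably impaired step with this inoculant in tubes, and put the strain's name on the slide.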